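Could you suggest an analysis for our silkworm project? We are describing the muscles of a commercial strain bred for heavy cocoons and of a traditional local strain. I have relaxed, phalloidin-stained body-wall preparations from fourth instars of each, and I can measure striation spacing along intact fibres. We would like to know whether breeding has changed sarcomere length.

Measure each fibre end to end as well, always in the same muscle. Fruit fly sarcomeres lengthen with growth within an instar, so raw strain averages might only reveal which caterpillars are bigger. Labs disagree on this trend, so graph the two lengths within each silkworm strain. Choose a band of fibre lengths that both strains share before testing, then compare one average per caterpillar from that band. Consider build and activity too, since squat Tubby fly larvae have shortened sarcomeres and underused fly muscles can have lengthened ones.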